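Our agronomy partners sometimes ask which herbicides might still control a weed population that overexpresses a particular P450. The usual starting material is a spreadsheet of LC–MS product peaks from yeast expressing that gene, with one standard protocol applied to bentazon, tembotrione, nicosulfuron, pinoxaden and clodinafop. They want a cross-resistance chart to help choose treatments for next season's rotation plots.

Most people would begin by marking every herbicide without a product peak as escaping the enzyme. That can recommend a compound it actually oxidizes, since cells and microsomes each miss some reactions.

1. Note the format behind each blank and whether a known oxidizer of that herbicide worked in it. Expression data and controls on other compounds cannot support the entry.
2. Redo whole-cell nicosulfuron blanks in microsomes, where hidden activity can emerge. Use 250 µg protein per 100 µL, 200 µM herbicide and 1 mM NADPH for 20–120 minutes at 28 °C. Maize CYP81A9 verifies detection, while empty-vector and no-NADPH reactions define background.
3. Send unvalidated microsomal blanks to 24-hour feeding of induced cultures, comparing supernatants with an empty-vector control. Pinoxaden and clodinafop products may turn up only this way.
4. Chart each compound as oxidized, undetected in a validated assay, or uncertain, so that gaps are not read as susceptibility.
5. Spray plants before advising growers, because yeast turnover alone does not establish resistance.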